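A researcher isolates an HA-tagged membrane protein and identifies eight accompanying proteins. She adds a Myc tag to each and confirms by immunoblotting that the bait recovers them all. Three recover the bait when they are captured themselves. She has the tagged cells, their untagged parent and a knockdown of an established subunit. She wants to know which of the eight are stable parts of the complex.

**Question 1. Can she narrow the list to three, and which experiment should guide her?**

She cannot. Real subunits may co-precipitate one way only, possibly through tag burial or dissociation during capture. She should begin with native PAGE of mildly solubilized crude membranes, find conditions giving a sharp bait band, and run the candidates alongside, blotting for both tags. Each antibody needs an untagged control, since anti-HA alone can give a large band that makes unrelated proteins seem to share a complex.

**Question 2. How should she classify each protein?**

She should perform co-immunoprecipitations in both directions with negative controls, loading about 1% of input, 3–10% of eluate to see the captured protein, and the remainder to see its partner. Reproducible co-migration plus specific recovery in either direction earns acceptance. Co-migration by itself is provisional.

A candidate without a native band first needs a detergent dilution series, blotted for bait and candidate. Detergent can extract one subunit without disturbing the rest, so a sharp bait band does not prove completeness. Only if the candidate's band stays missing should she consider tagging the other terminus or call its co-precipitation association. Bystanders such as ribosomal proteins can accompany a bait.

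**Question 3. How can she resolve doubts, and what remains uncertain?**

She should look in the knockdown for loss of the candidate's native band or reduced abundance. Both native and denaturing blots are needed, because total protein may hold steady after a subunit leaves. Immunodepleting the bait is a reasonable but less established alternative. Unexpected immunofluorescence, or unchanged complex migration after deleting a candidate, does not disqualify it.

Tightly bound clients can still pass, and the procedure is unusable if the complex disintegrates on native gels. Support is limited and differs among labs, so her own titration and knockdown must show whether it works here.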